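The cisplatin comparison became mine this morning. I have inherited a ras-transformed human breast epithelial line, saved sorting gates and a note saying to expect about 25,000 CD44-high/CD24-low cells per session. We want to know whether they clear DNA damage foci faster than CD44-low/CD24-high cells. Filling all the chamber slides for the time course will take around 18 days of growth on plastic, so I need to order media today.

My instinct is to buy mammosphere medium to keep them stem-like. But these cells will be attached, and in that medium they can make CD24-high epithelial cells well before day 18, while my non-stem comparison dies. Even an excellent sort would not prevent that.

I will order DMEM:F12 (1:1) for both and add foetal calf serum to 10%, EGF to 10 ng/mL, insulin to 10 µg/mL and hydrocortisone to 0.5 µg/mL. That should buy me about a month of stable monolayers. The evidence is slim and other groups' experience is uneven, so I will first watch survival, markers and shape in both fractions for 14 days.

Then I will sort past 99.5% purity, split according to my counts, and check CD44/CD24 against parental cells weekly and when cisplatin goes on. My stem-like cells should remain spindle-shaped, stain for vimentin but not cytokeratin 14, and make secondary spheres from a spare aliquot. If epithelial islands turn up, I will look at the medium first.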